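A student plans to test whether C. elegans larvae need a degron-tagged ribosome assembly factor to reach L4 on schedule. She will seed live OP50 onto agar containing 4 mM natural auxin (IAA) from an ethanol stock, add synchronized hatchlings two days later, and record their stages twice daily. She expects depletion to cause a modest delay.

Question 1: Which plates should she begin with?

She should begin with 1 mM K-NAA, the potassium salt of naphthaleneacetic acid (NAA), adding 4 mL of 250 mM aqueous stock per liter.

Question 2: Why change her plan?

Around 4 mM, ethanol-dissolved IAA and NAA both support poorer lawns than K-NAA does. Underfed larvae could develop slowly regardless of depletion.

Question 3: Would normal timing on K-NAA show that the factor is dispensable?

No. The two auxins can yield different phenotypes, with neither consistently superior. She should pilot K-NAA and IAA, including matched solvent and untagged controls, before concluding anything.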